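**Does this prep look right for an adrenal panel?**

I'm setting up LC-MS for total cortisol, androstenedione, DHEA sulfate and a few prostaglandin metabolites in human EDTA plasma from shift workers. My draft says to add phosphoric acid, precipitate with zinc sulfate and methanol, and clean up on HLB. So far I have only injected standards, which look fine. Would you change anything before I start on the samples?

**Accepted answer:** Run as drafted, your samples could give needlessly low recoveries. Protein takes bound analytes with it as it precipitates, and phosphoric acid can worsen the loss.

Replace the acid with proteinase K (about 0.4 mg/mL, with 5 mM CaCl2), shaking at 37 °C for 15 minutes. That probably liberates the bound fraction. Then do your ZnSO4/methanol step, spin, and dilute the supernatant to roughly 25% methanol for HLB. The evidence is limited, so split a plasma pool and compare raw peak areas with and without digestion.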